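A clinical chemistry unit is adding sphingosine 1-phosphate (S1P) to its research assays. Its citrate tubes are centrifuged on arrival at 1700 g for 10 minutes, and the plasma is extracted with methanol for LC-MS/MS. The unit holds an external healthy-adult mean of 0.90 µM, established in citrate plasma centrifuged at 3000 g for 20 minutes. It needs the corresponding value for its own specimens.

Since platelets are rich in S1P, one might set the local value higher to allow for weaker centrifugation. This can give the wrong direction. Plasma prepared at 300 g for 15 minutes does carry a large platelet excess, but 1000–2000 g for 10 minutes can remove it. Spinning at 2000 g or more for 20 minutes can then produce a small increase. Release from deformed erythrocytes is a possible, unproven explanation. The evidence is limited and varies among laboratories, so the transfer must be verified locally.

First, process fresh blood immediately under each protocol and count residual platelets. This step governs the prediction, because the same settings can leave very different counts in different laboratories, for unknown reasons. If many remain, add a spin of the separated plasma at 15,000 g for 10 minutes before freezing, and make it part of the local protocol.

Second, make a provisional estimate. Only when both preparations are confirmed platelet-poor should the local value be expected to lie somewhat lower. A multiplier of 0.9 gives 0.81 µM, but this is a guess.

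Third, align the measurements. Both datasets must handle the nominal 10% citrate dilution identically. Use co-eluting deuterated S1P as the internal standard, since C17-S1P can undergo different ion suppression, and prepare calibrators in fatty-acid-free albumin.

Fourth, measure the factor. Divide each donor's blood between the protocols and calculate d = ln(local/external). For n donors, the factor is exp(mean(d)), with 95% limits of exp(mean(d) ± t × SD(d)/√n), where t has n − 1 degrees of freedom. Multiply 0.90 µM by this factor, whichever direction it takes.

Finally, if possible, measure the carrier apolipoprotein M. A Spearman correlation with S1P near 0.6 is expected in healthy donors. High S1P with weak correlation suggests platelets or clotting. A good correlation cannot exclude the hard-spin increase, which only paired concentrations reveal.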